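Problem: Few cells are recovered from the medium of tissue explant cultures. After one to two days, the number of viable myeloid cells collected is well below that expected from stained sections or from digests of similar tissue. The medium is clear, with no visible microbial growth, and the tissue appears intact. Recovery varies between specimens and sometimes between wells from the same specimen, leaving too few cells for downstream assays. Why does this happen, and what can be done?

Most likely, the cells are still in the tissue. Only a fraction emigrate, mainly dendritic cells, while most macrophages stay put, so sections and digests overpredict the yield.

To locate the loss, inspect a harvested well under the microscope, digest its explant, and count live CD45+ cells with beads in both the digest and the unwashed medium.

- Plenty of live cells in the tissue indicates limited migration. Cut thinner, uniform pieces (under 1 mm), remove fat, and extend culture to three days. CCL19 or CCL21 at about 100 ng/ml can draw out more dendritic cells, but may alter the population collected.
- Cells left on the plastic indicate adherence. Harvest with cold PBS containing 2 to 5 mM EDTA for 10 to 15 minutes, or use low-attachment plates.
- Mostly dead cells in the digest suggest hypoxia or delayed processing, even when the tissue looks intact. Set up within hours of excision and culture at the air-liquid interface.
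- Good counts that fall after washing indicate handling losses. Use polypropylene tubes, protein-containing buffer and fewer spins, at 400 g for 5 to 10 minutes.

If you want CD14+ cells from healthy human dermis, base your expected yield on the CD1c+ subset, as the macrophage-like CD1c− cells tend to stay behind. This may not hold everywhere, so check by staining the digest and medium for both markers.

Pooling several randomly assigned pieces per condition reduces variation between wells, although donor differences will remain. If yields stay low, or resident macrophages are the target, use collagenase digestion instead, processing all comparison groups identically.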